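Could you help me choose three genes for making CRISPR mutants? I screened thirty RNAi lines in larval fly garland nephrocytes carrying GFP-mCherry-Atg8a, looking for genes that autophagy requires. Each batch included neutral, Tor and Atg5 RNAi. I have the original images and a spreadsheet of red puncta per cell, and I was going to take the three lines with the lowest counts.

Rerank the lines before ordering anything. Reporter turnover in garland cells seems so fast that red puncta are undependable, and your lowest counts could come from cells with the most autophagy. From the original images, calculate each animal's average whole-cell GFP after background subtraction, then divide by its batch's neutral-control mean. Lower values suggest more autophagy, so shortlist the three most consistently bright lines. Experience elsewhere is mixed, so trust this ranking only if your Tor samples fall below one and your Atg5 samples exceed it.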